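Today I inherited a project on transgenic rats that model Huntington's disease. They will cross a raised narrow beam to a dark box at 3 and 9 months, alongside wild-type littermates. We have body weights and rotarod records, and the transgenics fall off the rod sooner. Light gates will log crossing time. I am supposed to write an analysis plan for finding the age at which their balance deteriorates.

I cannot define onset as the first age with slower crossings. BACHD mice can cross sooner while slipping more, and they can descend poles faster from 2 to 12 months despite rotarod deficits. N171-82Q mice can be quick when young and slow later. Poor braking or urgency to leave a height might contribute, but neither has been tested. Laboratories disagree even about mice, so I need a pilot in these rats and two-sided tests at each age.

The essential addition is a camera. I will count slips and falls on every run, and score starting latency separately from crossing time. I will also analyze controlled crossings alone and list exclusions by genotype, since keeping only the quickest runs could reward recklessness.

Then I will repeat the comparison with transgenics within two standard deviations of mean control weight, and check it against rotarod performance and grip per gram. Previously untested 9-month-olds would help separate age from practice.

Slips will be my primary endpoint. A rat that arrives early but stumbles more has not shown better balance.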